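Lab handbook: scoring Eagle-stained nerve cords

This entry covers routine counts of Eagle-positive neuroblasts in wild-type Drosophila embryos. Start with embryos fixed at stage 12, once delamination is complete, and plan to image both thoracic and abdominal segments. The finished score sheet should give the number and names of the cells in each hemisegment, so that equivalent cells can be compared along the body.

1. Co-stain for Msh and Engrailed, because position alone misidentifies thoracic NB3-3.
2. Expect five cells thoracically and four abdominally, counting the NB6-4 glioblast. The classical list omits a thoracic cell, provisionally NB3-4.
3. Set aside Engrailed-positive NB6-4 and NB7-3, then call the remaining Msh-negative neuroblast NB3-3. In the thorax, Msh-positive NB3-4 occupies its expected site, so look one place laterally.
4. Record markers and how often you find all five, because the evidence is limited and the detection rate is unknown.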